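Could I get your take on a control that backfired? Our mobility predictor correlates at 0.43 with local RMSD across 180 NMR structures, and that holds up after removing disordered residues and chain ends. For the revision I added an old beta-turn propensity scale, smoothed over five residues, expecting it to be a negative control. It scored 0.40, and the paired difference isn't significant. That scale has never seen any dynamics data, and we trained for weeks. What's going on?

Most likely, both methods are finding loops. Turn scales favour glycine, proline, asparagine and aspartate, and smoothing makes them decent detectors of exposed loops, which usually vary more than helices and strands even after you trim ends and disorder. Your control is really a strong baseline, and you haven't yet shown that you beat it.

The target may also limit both scores, since NMR ensemble spread reflects restraint density and refinement as well as motion. For small proteins, even 0.7 would be excellent. Alternatively, the methods may capture different signals of similar strength.

I'd check in this order:

1. Build an explicit loop baseline. Predict secondary structure from sequence with PSIPRED, and assign helix = 1, strand = 2 and coil = 3. Calculate Spearman correlations per protein, averaging tied ranks. Your predictor should beat this in a Wilcoxon signed-rank test.
2. Calculate your predictor's partial correlation with RMSD, controlling for the turn scale, and bootstrap over proteins. If much of it survives, you have additional information, and combining the two should help.
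3. Control for secondary structure and solvent accessibility, then compare within loops alone. If your signal disappears, it is mostly structural, and retraining on the residuals of that baseline is the next thing to try.
4. Score all three against backbone order parameters or heteronuclear NOEs from the BMRB, excluding homologues of your training proteins. Pulling ahead there would suggest that RMSD was the limitation. Flexibility estimated from chemical shifts is a fallback if relaxation data are scarce.

Keep both baselines in the revision, with confidence intervals on the paired differences. If these tests also tie, narrow your claim to identifying regions prone to flexibility.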